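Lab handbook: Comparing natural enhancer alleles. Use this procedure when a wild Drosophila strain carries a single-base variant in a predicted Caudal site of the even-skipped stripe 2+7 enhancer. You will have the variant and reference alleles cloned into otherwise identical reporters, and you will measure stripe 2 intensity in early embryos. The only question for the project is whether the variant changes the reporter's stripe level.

An allele's net effect is measurable whatever role its site plays. Roles are harder: mutating this enhancer's predicted Caudal sites abolishes stripe 2 by releasing Hunchback repression, so calling required sites activating takes a double mutant with a candidate repressor's sites. This project assigns no role, so two lines suffice.

1. Integrate both alleles at one insertion site, so genomic position cannot explain a difference.
2. Stain and image stage-matched embryos together, to keep intensities comparable.
3. Compare stripe 2 levels and report the difference as the variant's effect on the reporter.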